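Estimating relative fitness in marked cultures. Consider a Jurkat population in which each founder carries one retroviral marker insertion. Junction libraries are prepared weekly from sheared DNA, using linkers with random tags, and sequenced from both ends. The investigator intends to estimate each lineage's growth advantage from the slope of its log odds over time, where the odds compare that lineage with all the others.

The slopes depend on how reads are filtered and counted. A 95% whole-read BLAT cutoff can remove the fittest lineage entirely, because its reads share any local disagreement with the reference. Filter instead on mapping quality and an exact match of the first three genomic bases, and verify recovery using clones of known copy number.

Next, calculate frequency as a site's distinct tags divided by the total across sites. Shear lengths saturate as a lineage expands, flattening its slope even after statistical correction. Tags, and often raw reads, track dominant lineages more closely.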